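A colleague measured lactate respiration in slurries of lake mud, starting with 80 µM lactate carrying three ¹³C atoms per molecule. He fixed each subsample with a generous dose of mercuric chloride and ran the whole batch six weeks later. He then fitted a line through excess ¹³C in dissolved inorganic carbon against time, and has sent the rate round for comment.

This rate could count respiration in the stored vials as respiration in the slurry. Even generous mercury can leave cells converting leftover lactate to ¹³CO₂, biasing the slope in either direction. He should repeat the run, immediately freezing an unpoisoned aliquot at every time point, including zero, and measuring its labelled lactate. A vial's excess ¹³C concentration cannot legitimately exceed three times the fall in labelled lactate. He should drop and report vials that overshoot by more than the combined measurement error, then refit. Lower values are normal, so small failures may escape detection.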